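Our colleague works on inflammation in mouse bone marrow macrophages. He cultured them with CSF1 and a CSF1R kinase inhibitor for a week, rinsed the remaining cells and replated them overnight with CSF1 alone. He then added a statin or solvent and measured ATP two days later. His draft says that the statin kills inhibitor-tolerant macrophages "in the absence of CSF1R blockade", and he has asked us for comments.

Only one night separates a week of inhibition from the statin dose, and nobody measured the receptor. Kinase suppression can outlast rinsing, so the statin may have acted on cells still deprived of a major survival signal. The solvent wells share that history and cannot reveal it. We have no direct evidence of this for his compound, but his sentence depends on excluding it.

He should repeat his handling exactly and blot phosphorylated and total CSF1R at statin addition, at the ATP reading and at intervals through day 15. Never-treated macrophages and macrophages maintained on inhibitor provide the references, with identical CSF1 stimulation throughout. Recovery is the washed cells' rise in phospho/total ratio above the inhibited reference, divided by the gap between the references. Phospho-AKT has too many other inputs to serve instead.

Once the receptor responds normally, he should promptly recheck tolerance and compare statin alone with statin plus inhibitor. Losing both tolerance and statin sensitivity would settle nothing.

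For now, we recommend "sensitive in inhibitor-free medium one day after rinsing, when CSF1R may still have been suppressed".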